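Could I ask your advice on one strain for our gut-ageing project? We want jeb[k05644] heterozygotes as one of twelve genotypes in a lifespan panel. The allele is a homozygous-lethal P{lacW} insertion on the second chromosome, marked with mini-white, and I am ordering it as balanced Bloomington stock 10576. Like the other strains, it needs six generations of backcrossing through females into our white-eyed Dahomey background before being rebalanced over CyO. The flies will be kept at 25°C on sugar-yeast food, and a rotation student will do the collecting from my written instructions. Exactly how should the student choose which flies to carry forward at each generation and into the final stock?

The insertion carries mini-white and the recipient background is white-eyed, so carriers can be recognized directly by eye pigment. What if the carriers turn out to differ in color? Mini-white expression varies with position and copy number, so distinct shades among females of the same age could mean that two insertions are recombining apart. Accepting any pigment would then mix them, and favoring strong pigment could discard the allele. Homozygous lethality would settle nothing, since another insertion can be lethal too.

Reasoning cannot say whether a given stock has this problem, or which shade is right. That comes only from experiment, and the evidence here is limited: 10576 is liable to yield an orange line carrying jeb and a red line carrying a separate lethal insertion. PCR with one primer in P{lacW} and one in flanking jeb sequence tells them apart.

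Tell the student to cross stock males to white Dahomey virgins and backcross straight-winged, pigmented virgin daughters for six generations, breeding each shade separately, including the palest. Junction-genotype the founders after they have laid, and continue the positive orange line, since red flies risk carrying the extra insertion. When its carriers are uniformly orange, rebalance over CyO in the white Dahomey background and genotype the finished stock.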